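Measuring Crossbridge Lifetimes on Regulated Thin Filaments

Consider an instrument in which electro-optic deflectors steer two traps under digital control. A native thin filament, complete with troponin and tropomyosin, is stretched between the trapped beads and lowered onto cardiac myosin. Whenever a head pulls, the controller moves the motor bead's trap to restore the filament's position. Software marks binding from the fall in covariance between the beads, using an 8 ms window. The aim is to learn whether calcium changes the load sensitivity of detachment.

Holding the filament in place makes this an isometric feedback experiment, whatever hardware steers the beam. In this mode, covariance may rebound for a few milliseconds although the crossbridge persists. Even software that demands a complete return to the unbound mean can score a release. Lifetimes then come out short, load sensitivity is understated, and early fragments are zeroed against a loaded signal. A minimum-duration filter leaves the longer fragments in the data.

Process each calcium condition in this order.

1. Establish the resting motor-bead force and its noise from long unbound periods close to each event.
2. Combine consecutive events if, and only if, they lie less than 16 ms (two windows) apart and force stays outside that resting band between them. A quick return to rest indicates true rebinding.
3. Only now reject events under 16 ms, and allow for this dead time when fitting.
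4. Average force over each event, omitting 2 ms at either end, and subtract the settled level after its last detachment.

How often the rebounds occur is not established, so overlay combined events on the force record and report their share in each condition. Take care near zero force, and remember that a sluggish controller can disguise real release and rebinding.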